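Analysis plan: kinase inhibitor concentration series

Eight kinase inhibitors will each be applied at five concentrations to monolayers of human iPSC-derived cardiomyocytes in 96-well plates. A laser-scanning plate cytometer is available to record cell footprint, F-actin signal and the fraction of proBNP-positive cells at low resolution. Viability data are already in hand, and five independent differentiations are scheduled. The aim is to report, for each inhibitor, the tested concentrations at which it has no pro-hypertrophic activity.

Every inhibitor will be judged by NPPA and NPPB qPCR at every nontoxic concentration, whatever the cytometer shows. In these cells, transcripts can rise two- to fivefold while proBNP staining and low-resolution morphology stay at baseline. Following up only the positive scans could therefore label active concentrations as having no effect.

1. Cultures will be at least 30 days old. We will first confirm that a well yields enough RNA, pooling wells if necessary.
2. Exposure will last 24 hours in serum-free medium. Each plate will carry vehicle, 100 nM endothelin-1 and 10 nM bryostatin-1. Bryostatin-1 tests sensitivity to modest responses, which a strong agonist cannot establish.
3. Both genes will be assayed, since weak activity may appear in just one. ΔCq will be the target Cq minus the mean Cq of ACTB and 18S.
4. Technical replicates will be averaged, giving one ΔΔCq (treated ΔCq minus vehicle ΔCq) per differentiation. The mean of the five values and its confidence limits will be converted to fold changes as 2^−ΔΔCq.
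5. The hit threshold will be fixed from variation among vehicle wells. The provisional value of 1.5-fold has not been validated.
6. A concentration will be declared inactive only when both positive controls respond and both genes have upper fold-change limits below the threshold. Inconclusive concentrations will be retested.
7. Sister plates will provide supporting scans. Perinuclear proBNP will be read at 24 hours, with brefeldin A present for the final three, and cytoskeletal area and intensity at 48 hours. Plates need not show enlargement to pass. Scans may rule out activity only after they have consistently detected bryostatin-1.

The evidence on imaging sensitivity is narrow and does not cover this cytometer, so we will pilot it with the controls. Positive findings will be reported as hypertrophy-associated signaling, because mRNA alone does not demonstrate growth.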